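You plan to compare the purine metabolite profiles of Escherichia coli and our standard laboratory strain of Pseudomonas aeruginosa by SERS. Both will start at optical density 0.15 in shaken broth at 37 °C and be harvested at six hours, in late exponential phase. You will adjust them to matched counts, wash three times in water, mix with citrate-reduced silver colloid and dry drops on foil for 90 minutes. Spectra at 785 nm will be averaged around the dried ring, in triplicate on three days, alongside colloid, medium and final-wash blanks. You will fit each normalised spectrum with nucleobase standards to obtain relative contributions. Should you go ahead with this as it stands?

We can read a bacterial SERS spectrum as a mixture of nucleobases when washed, starving cells release purines and those purines dominate the signal from the metal. For a comparison, that has to hold in both species.

Matched counts and a common growth phase take care of the obvious culture differences. Three washes should remove nearly all the medium, and our blanks will reveal carryover or colloid bands. Drying is uneven, but averaging around the ring over three days handles that reasonably. Purines also differ in their affinity for silver, which is tolerable as long as we report spectral contributions and not concentrations.

Then we come to what else the cells make. By late exponential phase, P. aeruginosa may well have switched on quorum-controlled production of pyocyanin, which E. coli does not make. Pyocyanin has a broad absorption extending towards 785 nm and gives very strong SERS, so an amount too small to colour the pellet could compete with the purines. Washing removes what is already in the broth, but live cells can retain some and release more during 90 minutes of drying. A clean final wash would therefore not clear it. Its bands overlap the nucleobase ring modes, and a fit offered only nucleobases will assign some of that intensity to them. Normalisation would then spread the error across the profile, in one species only and reproducibly on all three days. How much pigment our strain makes by six hours is unknown, but the plan gives us no reason to assume it is negligible.

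We should not run it quite as it stands, because pyocyanin could masquerade as a species difference in purines. We should first record a pyocyanin standard on the same colloid and include it when fitting a pilot preparation, inspecting the residuals. If its contribution is small, we proceed with it in the model. If it dominates, we move to a phenazine-deficient derivative before comparing profiles.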